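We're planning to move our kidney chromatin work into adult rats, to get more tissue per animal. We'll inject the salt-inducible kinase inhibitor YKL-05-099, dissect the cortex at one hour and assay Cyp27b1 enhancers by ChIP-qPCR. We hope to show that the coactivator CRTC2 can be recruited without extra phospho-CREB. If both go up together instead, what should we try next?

I'd start with your reliance on one compound to isolate one branch of a connected system. If it also shifts a linked process, the two effects arrive together and look inseparable. DNA replication researchers face this with mirin, which protects reversed forks from being chewed away but possibly also encourages their formation, so that protection seems to explain more than it does.

Your linked process is secretion of parathyroid hormone (PTH), which both frees CRTC2 and causes CREB phosphorylation. Extra PTH could persuade you that the two factors must travel together, and make you abandon a sound hypothesis.

In mice, YKL-05-099 can raise this upstream hormone, probably producing the PTH-sized phospho-CREB response that accompanies it. The structurally different SK-124 can recruit CRTC2 without raising either. Even the mouse findings are inconsistent across labs, so in rats this is only a suspicion to test. Run both drugs against matched vehicles, measuring serum PTH and the suppressor FGF23 from 30 minutes to 24 hours, with samples at one and three hours. Give a PTH control its own time course, including 30 minutes. Then make your comparison with whichever inhibitor recruits CRTC2 while leaving PTH flat.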